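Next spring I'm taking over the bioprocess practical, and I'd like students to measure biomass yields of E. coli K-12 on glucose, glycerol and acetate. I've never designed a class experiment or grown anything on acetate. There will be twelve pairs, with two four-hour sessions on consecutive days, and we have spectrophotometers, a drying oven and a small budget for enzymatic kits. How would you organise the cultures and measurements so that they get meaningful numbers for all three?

I'd use carbon-limited overnight cultures, inoculated on day one and harvested on day two. Yield only needs starting and final measurements, so slow growth on acetate needn't fit within a session.

Use a prototroph such as MG1655 in M9 with trace elements and no yeast extract. Assign four pairs to each substrate, with each pair running 0, 0.5, 1 and 2 g/L. Use 50 mL in 250 mL flasks at 37 °C and 200 to 250 rpm. That makes 48 flasks, so use 20 mL in 100 mL flasks if shaker space is tight. For each gram of acetate, weigh 1.39 g of anhydrous sodium acetate.

The step that matters most is preculturing on the same substrate. Start the acetate culture three or four days ahead and passage it once, because unadapted cells can lag for many hours. Adapted cells double roughly every three to four hours, so starting at OD600 0.05 should let them finish within 24 hours.

On day one, students prepare flasks, inoculate with washed cells, freeze starting supernatants and practise the assays on standards. On day two, they read OD twice, an hour apart, to confirm growth has stopped, diluting to below 0.4. Save the kits for starting and final samples from the 2 g/L flasks. The slope of biomass against substrate consumed gives the yield.

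For dry weight, grow an extra 500 mL per substrate at 2 g/L. Each pair pellets 100 mL, washes it with water and dries it in a predried, weighed pan at 105 °C. You'll need to weigh these the next morning, so let them use 0.4 g/L per OD unit provisionally.

Expect roughly 0.4 to 0.5 g/g on glucose and glycerol, and 0.25 to 0.35 on acetate. Rehearse once with the real timetable. If acetate hasn't run out, double the inoculum or stop at 1.5 g/L. If all three are reliably exhausted, you can skip the class kits.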